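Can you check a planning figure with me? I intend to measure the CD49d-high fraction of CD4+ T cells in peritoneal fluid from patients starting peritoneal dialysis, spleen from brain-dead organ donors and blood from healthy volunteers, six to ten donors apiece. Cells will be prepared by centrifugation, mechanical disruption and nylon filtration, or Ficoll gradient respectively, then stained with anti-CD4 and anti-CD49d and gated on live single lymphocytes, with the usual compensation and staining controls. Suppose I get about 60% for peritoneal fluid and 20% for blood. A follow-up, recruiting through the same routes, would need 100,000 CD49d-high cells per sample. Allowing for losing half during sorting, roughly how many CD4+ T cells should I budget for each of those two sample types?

Recovering 100,000 CD49d-high cells after losing half during sorting requires 200,000 such cells in the starting sample. The CD4+ requirement is therefore 200,000 divided by the CD49d-high fraction.

One possible concern is that sample type is tied to both donor group and preparation method, so the difference between 60% and 20% could partly reflect kidney disease, dialysis or Ficoll separation. That would matter when attributing the difference to anatomical site. It does not undermine this budget, because the follow-up recruits through the same routes and, with the same preparation and gating, should reproduce those influences.

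Individual donors will also fall either side of the average. For illustration, a peritoneal sample at 50% would need 400,000 CD4+ cells, and blood at 15% would need about 1.3 million. Variation of that size calls for a margin, which can be set from the lower values in the first study.

For peritoneal fluid, 200,000 divided by 0.6 gives roughly 330,000 CD4+ T cells per sample, reasonably rounded up to 350,000. For blood, 200,000 divided by 0.2 gives 1 million. Both figures refer to live CD4+ T cells entering the sort.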